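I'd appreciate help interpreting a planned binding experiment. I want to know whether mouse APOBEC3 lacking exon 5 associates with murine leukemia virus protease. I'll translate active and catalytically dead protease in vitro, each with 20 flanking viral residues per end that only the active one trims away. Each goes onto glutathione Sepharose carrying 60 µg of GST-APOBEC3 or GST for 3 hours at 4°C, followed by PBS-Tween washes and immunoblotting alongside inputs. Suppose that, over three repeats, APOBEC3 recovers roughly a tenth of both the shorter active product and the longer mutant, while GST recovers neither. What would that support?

Let's trace the protease from translation to blot. The active version trims its flanks and becomes the shorter product, while the dead version keeps them. If APOBEC3 held only the flanks, we'd recover the long form and lose the short one. If capture required catalysis, we'd lose the mutant. We recover both, and what they share is the protease itself.

Next, the protein meets the beads. Could the active enzyme cut the bait and release itself into the wash? That would lower its recovery, yet both forms come down similarly. With a large excess of bait at 4°C, cleavage is unlikely to matter much, and staining the bead fraction would show it.

Could it simply stick or precipitate? Sixty micrograms is a lot of bait, but trapping by Sepharose, binding to GST or spontaneous aggregation should also show in the GST lanes. Those are empty, and a tenth of input surviving detergent washes three times is a substantial signal. The other nine tenths presumably leave in the supernatant and washes, so that fraction isn't an affinity measurement.

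Finally, what else travels with it? We add translation mixture along with the protease, and APOBEC3 binds RNA, so a bridge is possible. An RNA bridge would also need to hold the trimmed protease, which has shed any flanking nucleocapsid residues and isn't a recognised RNA-binding protein. That makes it less likely, and an RNase-treated sample would check it. A protein bridge matters only if we claim direct contact.

So the result would support the reading you're after: APOBEC3 lacking exon 5 associates with the viral protease in vitro, and needs neither catalytic activity nor the flanking residues to do so. Exon 5 is dispensable for that association too. We'd need purified partners to establish direct binding, and separate experiments to show inhibition or association in virions.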